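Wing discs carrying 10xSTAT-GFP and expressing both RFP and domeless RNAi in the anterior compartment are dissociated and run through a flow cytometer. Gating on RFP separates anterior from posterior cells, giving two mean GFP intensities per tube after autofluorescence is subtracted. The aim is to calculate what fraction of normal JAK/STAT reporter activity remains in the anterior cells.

Let A₀ and P₀ be the normal intensities, and let k be the fraction remaining anteriorly. The red cells then read A = kA₀.

Because the pathway limits expression of its secreted ligand, Unpaired, those cells also overproduce ligand. Before dissociation, it reached posterior cells with intact receptors. These read P = gP₀, with g greater than one.

The within-tube ratio is therefore A/P = (k/g)(A₀/P₀). Even after correction for normal asymmetry, it yields k/g, making the knockdown look too strong.

To separate the factors, run stage-matched discs lacking the hairpin with identical gates and settings, and calculate k = A/A₀ and g = P/P₀. There is no established value for g, and a gate average can dilute a local rise. That rise can turn notum into wing, so also stain intact discs for Nubbin.

Since g depends on ligand escaping, it depends on the inhibitor. Domeless lacking its intracellular domain captures Unpaired while blocking signalling, so g should stay near one. Use it when the posterior must remain undisturbed, although k may be larger.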